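A hasty reader of a bone graft section calls every round hole a fat cell, and so overstates fat formation. In grafts grown from cells implanted in gel, such holes can contain no fat at all, and are probably leftover gel. Stains for fat cells decide the matter.

Biofilm imaging has a similar trap. When viruses burst bacteria in culture, even mutants that make no biofilm matrix can gather into clumps. Software that counts dark objects credits them with biofilm and hides their defect. In both cases, something gets its name from a shape that other material can also take.

**Exercise**

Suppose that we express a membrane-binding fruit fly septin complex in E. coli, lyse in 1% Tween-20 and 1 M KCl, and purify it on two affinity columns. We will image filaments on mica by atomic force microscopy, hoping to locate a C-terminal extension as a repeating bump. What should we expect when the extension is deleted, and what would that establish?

**Solution**

The bump, like the hole and the clump, would be identified by outline, so anything of similar shape would be included. Here the likeliest mimic is bacterial lipid. Yeast septins can apparently keep it through just such a purification, displaying it as clusters that inherit the spacing of their binding sites. The fly complex may do so too.

The bumps could therefore vanish whether they are the extension or its cargo, and we might map lipid as protein. A matrix-free mutant exposes false biofilm because its clumps remain, but our deletion could remove target and mimic together.

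Each construct needs a direct lipid test. Extract every batch and a buffer blank with chloroform and methanol, and look for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin by mass spectrometry. Test for residual detergent too. If lipid is present, wash immobilized protein with CHAPS, remove the detergent, recheck lipid content and complex integrity, and reimage. Lipid clusters should disappear, then return with added lipid.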